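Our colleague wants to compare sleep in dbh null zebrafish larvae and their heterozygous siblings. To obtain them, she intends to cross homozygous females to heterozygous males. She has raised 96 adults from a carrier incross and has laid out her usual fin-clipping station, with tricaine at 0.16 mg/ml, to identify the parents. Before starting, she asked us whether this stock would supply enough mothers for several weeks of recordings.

Remake the bath at 0.08 mg/ml before any fish goes in. Adult dbh homozygotes are often killed by 0.16 mg/ml but tolerate half of it, so her usual setup could remove the mothers on which every recording depends. A few smooth recoveries would prove little, since most of the tank is not homozygous.

She should combine 10 ml of buffered 4 mg/ml stock with 490 ml of system water and take the fish singly. She can clip when balance and the pinch response are gone but breathing remains regular, then transfer immediately to clean water. Slow induction is no reason to add stock.

Her expected supply is 96/4 = 24 homozygotes, with a standard deviation of √(3 × 96/16), or about four. That means roughly twelve mothers if the sexes are balanced. Homozygotes also occasionally die during or just after spawning, so she should hold some in reserve, handle them sparingly, inspect them after each cross and propagate the line through carriers.

Both cautions come from a single laboratory, without measured death rates. Recording her own losses by genotype will show how many spares she needs.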